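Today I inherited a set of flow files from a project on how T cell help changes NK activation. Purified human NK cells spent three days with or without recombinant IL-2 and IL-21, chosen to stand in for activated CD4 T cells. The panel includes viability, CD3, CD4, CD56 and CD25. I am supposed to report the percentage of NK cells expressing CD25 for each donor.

Does anything here argue against excluding CD3? It would if the NK cells had been mixed with activated T cells, since contact can leave them carrying CD3 and dim CD4. I would then identify them by a pre-culture dye or positive NK markers to avoid losing the helped cells. But this help came as recombinant protein, with no T cells added to donate anything. I will gate live CD3−CD56+ singlets as usual, set CD25 positivity against a fluorescence-minus-one control, and compare treated with untreated cells within each donor.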